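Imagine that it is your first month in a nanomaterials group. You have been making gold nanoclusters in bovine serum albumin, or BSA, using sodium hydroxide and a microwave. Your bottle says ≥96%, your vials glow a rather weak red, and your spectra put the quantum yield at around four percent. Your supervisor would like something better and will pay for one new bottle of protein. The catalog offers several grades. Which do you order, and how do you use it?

Start with purity, because that buys you the most. Going to ≥98% can improve your yield by more than a third, possibly because fewer stray proteins compete for gold.

Now, many of you will also tick the box marked defatted. It sounds cleaner, and that protein unfolds more easily. But hot alkali unfolds both kinds about equally, and the fatty acids you paid to remove actually help the clusters shine. If you will use the powder as it comes, order ≥98% that has not been defatted. If you want the very highest yield, order ≥98% defatted and give each albumin six molecules of palmitic acid. Expect about a quarter more than that powder gives alone.

Here is how you do it. Mix 1 mL of 40 mg/mL BSA with 1 mL of 10 mM chloroauric acid for 90 seconds. Add 0.2 mL of 1 M NaOH and stir for another 90. Microwave at 150 W for 10 seconds, then wait 20 minutes. Your palmitic acid mass is 6 × 40 mg × 256/66,400, which is about 62 µL of a 15 mg/mL ethanol stock. You can add it at the start or right now, with the clusters already made.

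To measure the result, dilute the sample, excite at 280 nm and integrate the band around 650 nm, leaving out the protein's own glow. Then use QY = 0.12 × (I/Ir) × (Ar/A) × (n/nr)². Here I is integrated emission, A is absorbance, n is refractive index, and r marks your tryptophan reference.

Will every supplier's albumin behave this way? We don't know, so split an unsupplemented fresh batch and try 0, 1, 2 and 6 equivalents with the same ethanol in each. And always compare samples of the same age. Undialyzed and refrigerated, they peak near day four and fade by half in a month or less.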